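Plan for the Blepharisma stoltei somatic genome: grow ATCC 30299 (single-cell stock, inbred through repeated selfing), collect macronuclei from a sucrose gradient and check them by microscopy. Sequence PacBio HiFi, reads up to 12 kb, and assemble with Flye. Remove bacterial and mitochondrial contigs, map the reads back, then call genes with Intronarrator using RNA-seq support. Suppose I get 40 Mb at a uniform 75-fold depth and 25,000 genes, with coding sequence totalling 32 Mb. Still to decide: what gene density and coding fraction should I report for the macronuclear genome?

I am dividing annotated genes and coding bases by assembled length, so I need to ask what else could contribute to those totals. Divergent alleles could assemble separately or break contigs, inflating the gene count. But a single-cell stock inbred by selfing should be largely homozygous, and separated alleles would show about half depth. Uniform 75-fold coverage argues against enough of that to matter.

Could micronuclear DNA be padding the assembly? The macronuclei were purified and carry many more genome copies, so germline-only sequence should appear at very low depth. If I had mostly assembled something other than the somatic genome, I would expect uneven coverage and poor RNA-seq support. Bacterial and mitochondrial contigs have already been removed.

I also wonder whether the high coding fraction reflects overcalling. Blepharisma has tiny introns and reads UGA as tryptophan, so the genetic code must be set correctly, but Intronarrator is designed for such introns. The implied mean coding length of 1,280 bases is sensible for a compact ciliate genome.

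I would report 625 genes per Mb, or one gene per 1.6 kb, and a coding fraction of 80%, both for the 40 Mb macronuclear assembly.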